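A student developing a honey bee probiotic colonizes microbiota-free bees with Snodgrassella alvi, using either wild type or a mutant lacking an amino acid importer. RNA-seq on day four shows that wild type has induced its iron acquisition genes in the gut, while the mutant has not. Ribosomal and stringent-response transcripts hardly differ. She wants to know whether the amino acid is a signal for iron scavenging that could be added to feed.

Induce an unrelated fluorescent reporter in both strains inside the bees, soon after colonization and on day four, before looking for a signal.

Question 1. Why are the sequencing data insufficient?

Answer. A mutant unable to switch on any gene would also lack the iron response. Its ribosomal and stringent-response transcripts could keep their usual proportions even after synthesis has largely stopped.

Question 2. How should she run the test?

Answer. She should confirm induction in culture, then give separate bees inducer or vehicle at each time, using the shortest exposure that clearly works for wild type. Vehicle samples set the threshold. Each replicate's score is positive cells divided by all bacteria, counted with an independent label. Parallel plating checks that darkness does not simply reflect death.

Question 3. What can she conclude?

Answer. Provided wild type responds at both times, viable mutants that respond only early have become quiescent. A late response matching wild type makes specific regulation or gut location worth investigating. The precedent is one species in cultured macrophages, so she cannot assume either outcome in bees.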